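**Booking sleep recordings**

A cytometrist would expect fibroblasts negative for an activation reporter to be inactive. Early after a mouse heart attack, many already contain the activation protein, probably because fluorescence lags, and comparisons between sorted fractions are weakened.

Cells given several plasmids invite the opposite assumption, that one visible marker means all are expressed. Many cells express only some, for unknown reasons, so output per complete cell is underestimated. Neither label guarantees a uniform population.

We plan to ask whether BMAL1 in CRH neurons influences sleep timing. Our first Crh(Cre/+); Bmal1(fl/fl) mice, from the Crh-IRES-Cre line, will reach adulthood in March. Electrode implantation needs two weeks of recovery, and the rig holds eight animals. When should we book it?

This schedule presumes that all targeted cells have changed, yet those left unchanged can mask a deficit. With genotype as our only label, we could spend the booking on partly intact clocks and overlook a role in sleep.

One Cre copy can leave paraventricular CRH neurons with BMAL1 and corticosterone rhythms normal, probably through incomplete recombination. Experience elsewhere is mixed, so let staining set the date.

1. Intercross the March animals, allowing another generation.
2. Genotype both Crh alleles, and co-stain CRH and BMAL1 at each Cre dose.
3. If one copy leaves protein, book for when the Crh(Cre/Cre) quarter are adult and recovered.
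4. Reserve places for Crh(Cre/Cre); Bmal1(+/+) controls to detect insertion effects.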